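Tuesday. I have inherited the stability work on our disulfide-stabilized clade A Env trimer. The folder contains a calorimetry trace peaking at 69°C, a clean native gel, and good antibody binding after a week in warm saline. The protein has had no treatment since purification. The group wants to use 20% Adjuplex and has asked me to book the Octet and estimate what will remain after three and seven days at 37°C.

My instinct is to shave something off the saline result, but that could be badly wrong. Adjuplex is carbomer-lecithin, which can take thermostable unfixed trimers to undetectable binding within three days. Saponin complexes would leave around half at a week. My working forecast is therefore background on both requested days, for CD4-binding-site and apex antibodies alike. That rests on few trimers, none necessarily like ours, so I need a pilot.

I will sample at 0, 2, 6, 12, 24, 48 and 72 hours, diluting the last samples as little as practical. PGT145 and VRC01 each get scored as 100 × response / untreated starting response, within the linear range. Dividing one by the other would conceal their joint collapse. I will log F105 directly and run native gels, because a flat F105 trace could also mean nothing recognizable is left.

If it goes that quickly, I will propose saponin or glutaraldehyde fixation, then run fixed and unfixed protein together. I will not claim that this predicts the animal response.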